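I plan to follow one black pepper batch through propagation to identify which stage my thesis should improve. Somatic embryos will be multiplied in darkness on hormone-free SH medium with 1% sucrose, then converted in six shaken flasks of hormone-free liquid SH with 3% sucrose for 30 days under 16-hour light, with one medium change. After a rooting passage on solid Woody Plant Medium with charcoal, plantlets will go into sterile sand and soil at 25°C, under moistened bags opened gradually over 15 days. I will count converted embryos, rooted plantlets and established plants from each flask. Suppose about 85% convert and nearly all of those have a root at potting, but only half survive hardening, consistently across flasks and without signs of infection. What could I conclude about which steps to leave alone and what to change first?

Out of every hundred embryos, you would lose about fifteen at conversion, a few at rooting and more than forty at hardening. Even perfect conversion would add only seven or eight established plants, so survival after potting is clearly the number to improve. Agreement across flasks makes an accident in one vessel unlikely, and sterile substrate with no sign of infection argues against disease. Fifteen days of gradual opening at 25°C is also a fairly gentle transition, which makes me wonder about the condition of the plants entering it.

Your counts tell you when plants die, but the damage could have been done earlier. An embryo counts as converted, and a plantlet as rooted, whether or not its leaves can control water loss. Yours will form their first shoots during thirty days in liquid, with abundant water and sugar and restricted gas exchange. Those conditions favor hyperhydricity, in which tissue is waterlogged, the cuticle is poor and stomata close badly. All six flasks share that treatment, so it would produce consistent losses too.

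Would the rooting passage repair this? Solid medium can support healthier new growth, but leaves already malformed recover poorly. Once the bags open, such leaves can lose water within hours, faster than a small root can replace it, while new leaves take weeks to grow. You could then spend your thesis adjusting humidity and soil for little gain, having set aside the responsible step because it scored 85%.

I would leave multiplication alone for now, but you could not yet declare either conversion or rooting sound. My first change would be the conversion sugar, for a reason that comes from limited experimental evidence in this crop and could not be read from your numbers. Black pepper converts readily in 3% sucrose, but the plantlets are often glassy and their taproots weak, and a charcoal passage does not reliably make up for it. With glucose in the same liquid, roots are typically thick and branched, and nearly all plants can establish under controlled conditions. Why is unsettled, and your variety may respond less strongly.

Split the batch at conversion, with at least three flasks on 30 g/L sucrose and three on 30 g/L glucose as the only sugar, both in hormone-free liquid SH. Carry both sets through the same rooting and hardening, so that any difference belongs to the sugar. Since the mere presence of a root hides its quality, grade thickness and branching before potting, and note glassy leaves at the same time to see whether hyperhydricity persists.

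If glucose gives more established plants per starting embryo, conversion is the stage for your thesis, and the bags and soil can stay as they are.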